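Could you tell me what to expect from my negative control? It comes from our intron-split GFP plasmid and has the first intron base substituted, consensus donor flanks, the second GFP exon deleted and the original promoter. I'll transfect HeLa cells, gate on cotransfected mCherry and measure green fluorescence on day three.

Poor delivery is the usual worry with a dark control, but your mCherry gate restricts the count to transfected cells.

What catches my eye is a point mutation in something meant to give zero, since partial function can add up to a sizeable signal. Plant cells with an inducible growth hormone gene, for instance, can express enough without inducer to grow better. In an otherwise complete reporter with your flanks, one donor change leaves many cells green, probably through residual splicing of plentiful transcripts, and it takes a second hit in the donor or a flank to darken them.

That requires a whole GFP to splice together, however. Yours lacks the second exon, which no amount of splicing can supply. Expect background fluorescence, and run it as planned.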